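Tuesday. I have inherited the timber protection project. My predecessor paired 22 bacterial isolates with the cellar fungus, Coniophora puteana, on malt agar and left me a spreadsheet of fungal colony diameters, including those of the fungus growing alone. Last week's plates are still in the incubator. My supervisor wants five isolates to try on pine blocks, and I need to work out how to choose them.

Each diameter is the growth a colony accumulated before measurement, whether or not it is still alive. If I simply sort the spreadsheet, I could discard a bacterium that lets the fungus spread and then destroys it.

So I need survival data. I will transfer equal plugs of mycelium from the same position on every plate, weak pairings and controls included, to fresh agar, avoiding the bacteria. Once the controls grow well, I will calculate vitality as 100 × treated regrowth/control regrowth, with the plug subtracted. Zero suggests killing, unless bacteria came along and are still suppressing it.

I also need a second fungal strain, since killing may not carry over, and an inactive bacterium to show how much any neighbor restricts growth. That means another round, in triplicate.

My first choices will be safe isolates that largely prevent one strain's recovery and restrict the other more than the inactive bacterium does. I don't know that killers preserve wood better, so a strong reversible inhibitor goes onto the blocks for comparison.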